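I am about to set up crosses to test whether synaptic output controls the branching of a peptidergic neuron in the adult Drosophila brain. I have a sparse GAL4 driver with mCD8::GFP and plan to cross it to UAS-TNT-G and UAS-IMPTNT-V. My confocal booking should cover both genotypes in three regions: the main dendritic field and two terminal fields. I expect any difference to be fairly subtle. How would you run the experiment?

Add a cross that gives you the driver and GFP alone, and drop one terminal field if that is what it takes to image it. IMPTNT-V can change branching slightly and may have some toxin activity left. With it as your sole reference, similar counts could mean either that neither construct did anything or that both did.

1. Bring the three genotypes into the same background and rear them together. The GFP-only flies establish normal branching, while IMPTNT-V still serves as your control for transgene expression.

2. Image animals of the same age. If the left and right neurons overlap, label just one. Make sure differences in GFP brightness are not changing how many fine processes you can see.

3. Score dendritic and terminal branch points separately. The toxin can raise the first count and lower the second, leaving the sum almost unchanged.

4. In each region, let R, I and T be the means for the reporter-only, inactivated and active groups. Put confidence intervals on the overall change, T − R, the control's contribution, I − R, and the remainder, T − I. Your original design measures only T − I = (T − R) − (I − R), so any movement of the control toward the toxin phenotype is subtracted from your answer.

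5. Read I − R before the others. A nonsignificant difference is insufficient to establish neutrality, because the interval must exclude shifts you would care about. An intermediate I warns that T − I may be too small. Equal shifts in I and T leave both residual activity and nonspecific effects open.

6. Follow up with Kir2.1 before crediting a change to lost activity, as the toxin might hinder growth directly through membrane trafficking.

The control's effect is documented only thinly, and its cause is unsettled. Two groups can suffice for a dramatic phenotype, but a subtle one warrants the third cross.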